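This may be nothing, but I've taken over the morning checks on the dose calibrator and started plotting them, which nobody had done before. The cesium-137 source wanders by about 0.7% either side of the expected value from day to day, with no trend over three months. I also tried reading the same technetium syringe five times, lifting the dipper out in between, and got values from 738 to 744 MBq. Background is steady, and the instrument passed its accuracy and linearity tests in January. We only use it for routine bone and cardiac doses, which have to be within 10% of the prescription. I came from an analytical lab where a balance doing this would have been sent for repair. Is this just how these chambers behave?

Yes, that is normal behavior, and nothing here needs repair. Your syringe readings are within about 0.4% of their midpoint, and the cesium varies by 0.7% against a usual constancy tolerance of 5% (10% under some rules). Neither makes a meaningful dent in your 10% dose allowance.

A balance can resolve parts per million, whereas this chamber measures a tiny ionization current and is only expected to be accurate to a few percent. Electronic noise and small changes in source position both move the reading, and lifting the dipper repositions the syringe each time. Technetium-99m also decays by about 0.2% a minute, or 1.4 MBq at your activity, so a few minutes of repeats could account for much of that spread.

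The plot is worth keeping, because it will reveal drift well before a daily check fails. Use the same holder and source position, keep the expected value corrected for decay (cesium-137 loses about 2.3% a year), and read the source on the technetium setting too, since that is the one your patients depend on. Your three months of data are enough to add warning lines at three standard deviations alongside your site's formal limit.

These are the changes that would deserve attention:

- If one reading falls outside your warning lines, reseat the source, check the setting and background, and repeat it.
- If the background rises, look for nearby sources, then remove the dipper and liner to see whether either is contaminated.
- If you see a persistent step or steady drift of 2 to 3%, show your physicist, even though it still passes.
- If a repeated reading exceeds the formal limit, take the calibrator out of service until it has been checked.

What you have now is a good baseline from a stable instrument, so you can sign off the morning checks and keep to the usual accuracy and linearity schedule.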